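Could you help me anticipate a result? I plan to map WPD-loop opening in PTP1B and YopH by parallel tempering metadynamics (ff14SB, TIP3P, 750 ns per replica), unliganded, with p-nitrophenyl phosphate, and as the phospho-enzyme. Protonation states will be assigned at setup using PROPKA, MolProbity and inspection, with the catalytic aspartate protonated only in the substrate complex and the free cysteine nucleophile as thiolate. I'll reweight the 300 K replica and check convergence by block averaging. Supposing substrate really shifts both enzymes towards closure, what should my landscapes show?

Picture what the catalytic aspartate experiences. With the loop open it sits in water, but on closing it arrives beside a phosphate, which should raise its pKa, and your model cannot let it respond. A one-unit shift between conformations is worth up to about 1.4 kcal/mol, enough to reorder nearly equal basins. However, your assignments match its jobs as acid in the substrate complex and base in the phospho-enzyme, and the cysteine's low pKa supports the thiolate. Fixed charges could therefore alter the size of the shift, but are unlikely to erase a substantial one. The comparison includes both substrate binding and aspartate protonation, so it describes catalytic states rather than populations at a particular pH.

The substrate, meanwhile, binds weakly and spends time at higher temperatures while its lid is repeatedly pushed open. If it escaped, it could return to the 300 K ensemble unbound, making the complex look unliganded even with stable block averages. The P-loop amides and arginine hold the phosphate with the loop open too, so this is manageable. Check its distance from the cysteine, and use a mild flat-bottomed restraint if it wanders.

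I would expect both landscapes to shift towards closure with p-nitrophenyl phosphate. The unliganded enzymes should show a broad open basin, favoured or comparable in weight to a narrower closed one. With substrate, the closed basin should deepen relative to the open one, with the aspartate positioned near the leaving-group oxygen, while open conformations remain accessible. A tenfold change in the closed-to-open ratio would appear as about 1.4 kcal/mol, measured by integrating each basin. The phospho-enzymes will probably also stabilise closure relative to the unliganded forms, although your premise does not fix their ranking against the substrate complexes.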